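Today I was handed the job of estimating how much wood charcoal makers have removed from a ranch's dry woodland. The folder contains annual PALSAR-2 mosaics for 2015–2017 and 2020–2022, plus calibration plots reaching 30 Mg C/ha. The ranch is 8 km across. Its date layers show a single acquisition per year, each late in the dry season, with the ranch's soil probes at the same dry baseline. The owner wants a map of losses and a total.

Ordinarily I would average each period and subtract, and the weakness of that is that a wet satellite pass stays in the average and looks like biomass change. Across a regional mosaic this creates stripes, which moisture regression may not remove. There I would compare all early–late year pairs and downweight the outlying path combinations.

Does that apply here? Each year covers the ranch in one pass, and all six passes found equally dry ground. I have no seams within the property and no wet acquisition to suppress, so equal weights will do.

I'll aggregate to a hectare, average each period in linear power, and convert both means to biomass with the plot calibration. Then I'll subtract early from late and divide by the gap between mean acquisition dates for an annual rate. For the total, I'll sum the stock change over the cut areas, carrying through between-year scatter and calibration error.

As usual, I'll check untouched stands and known kiln sites. I should also tell the owner that this measures net loss, since regrowth hides some harvesting.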